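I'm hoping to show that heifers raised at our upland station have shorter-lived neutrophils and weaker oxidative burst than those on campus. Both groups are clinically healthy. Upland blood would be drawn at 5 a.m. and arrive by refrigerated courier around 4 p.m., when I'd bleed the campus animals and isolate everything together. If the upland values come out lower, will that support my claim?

You would be blaming the station for a difference that shipping alone can produce. Refrigerated heifer blood gives about 90% neutrophil viability through three hours, but about 80% and weaker burst by six. Around twelve, a third or more of the cells stain as apoptotic. Accept a longer hold only if it matches paired tubes processed immediately. For this comparison, take the isolation and assays to the upland station, keep blood at a steady 4°C, and start within three hours of the first bleed at each site, with matched, recorded delays.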